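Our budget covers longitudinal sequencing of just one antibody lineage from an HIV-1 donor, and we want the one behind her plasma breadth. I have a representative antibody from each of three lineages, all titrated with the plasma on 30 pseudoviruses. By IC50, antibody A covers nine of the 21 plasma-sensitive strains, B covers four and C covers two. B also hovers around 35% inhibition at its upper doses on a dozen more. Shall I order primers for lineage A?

Hold the order, because B may be the better match. Curves that flatten at 35% never yield an IC50, so your ranking counts those dozen strains as misses.

Fit all three antibodies to y = T/[1 + (m/c)^h], with free plateau T, midpoint m, slope h and concentration c. If the low plateaus hold, rescore everything at absolute IC20 = m × [20/(T − 20)]^(1/h). Require T above 20 and reproducible, dose-dependent inhibition reaching 20% within your range.

This cutoff has had little testing, so verify that an irrelevant antibody gives no IC20 values and weak neutralizers remain narrow. Raise it if control noise demands, never to improve the match.

Then choose the lineage whose sensitive strains overlap the plasma's and whose IC20 values show a strong negative Spearman correlation with ID50, ranking resistant strains jointly last. Confirm that epitope mutants resistant to that antibody also lose plasma sensitivity. If B wins, it cannot itself supply those plasma titers, so look for more potent relatives in the sequencing.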